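Dear colleague,

A metabolite released into a dish of medium can become so dilute that the software never registers its peak. This may explain why a molecule capable of reproducing a drug's effect can drop inside treated cells without seeming to rise outside. A search for the biggest increases misses it.

The opposite error occurs in fly chromatin. Plenty of histone H3.3 usually means that DNA-packaging proteins are being swapped rapidly, but at some boundaries it peaks where swapping is slow, possibly because long-lived packaging favours it. Apparently, what leaves readily gets underrated and what lingers gets overrated. That brings me to your proposal.

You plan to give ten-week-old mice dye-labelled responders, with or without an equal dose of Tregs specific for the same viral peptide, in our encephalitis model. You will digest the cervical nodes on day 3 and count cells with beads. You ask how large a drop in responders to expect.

You would be measuring a stock to learn about a flow, which works only if losses are alike. Your control responders resemble the metabolite, slipping away after they divide. With Tregs, they may resemble the lingering histone. You could well find a rise, and wrongly decide that your Tregs had failed.

Specific Tregs seem to hold divided responders in the node besides limiting their division, although retention is inferred from where the cells turn up. Both numbers and dye dilution can thus be higher on day 3. Please harvest on days 3, 4 and 5, using three to five mice per group each time, and interpret absolute counts and dye profiles from node, spleen and brain jointly. Look for reduced dilution from day 4 and lower spleen and brain counts throughout, even if the node counts change order.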